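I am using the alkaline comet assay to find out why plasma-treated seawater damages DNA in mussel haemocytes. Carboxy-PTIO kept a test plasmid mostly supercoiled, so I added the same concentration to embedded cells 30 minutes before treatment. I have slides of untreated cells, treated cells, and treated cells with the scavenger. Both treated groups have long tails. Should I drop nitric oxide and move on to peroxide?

First run haemocytes with carboxy-PTIO and no treated water, matching your concentration, embedding, time and temperature. Put buffer, solvent and positive controls beside them. Until then, nitric oxide's role is undetermined.

The scavenger could be preventing one source of tails while supplying another, which a plasmid cannot reveal because it has no metabolism, membranes or nucleases. In lymphocytes, carboxy-PTIO alone can give roughly 60% comet damage, with plasma adding nothing further. That evidence is narrow, and the compound looks harmless in some other cells and assays, so your own slides must decide.

If it raises the baseline beyond replicate scatter, reduce the concentration or incubation and confirm that plasmid is still protected. Failing that, replace it. Subtracting a high baseline would make a toxic reagent look protective.

Once baselines are low and alike, run zero and several nonsaturating exposure times in three independent experiments. Plot the raw scores, then calculate protection as 1 − (rise with scavenger)/(rise with vehicle). Confirm any attribution with a chemically unrelated scavenger.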